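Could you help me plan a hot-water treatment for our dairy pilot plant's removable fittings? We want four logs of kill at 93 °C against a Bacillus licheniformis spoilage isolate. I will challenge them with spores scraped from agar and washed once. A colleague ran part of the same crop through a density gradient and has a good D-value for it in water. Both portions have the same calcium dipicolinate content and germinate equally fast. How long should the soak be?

Most people would multiply your colleague's D-value by four, but that risks too short a soak. Lightly washed Bacillus spores tend to survive wet heat longer than purified ones from the same crop, and growth on plates widens the gap. Calcium dipicolinate, germination and even core water can match while resistance differs. This rests on a few B. subtilis and B. cereus strains, mostly in dense suspension, so check your species as follows.

1. Define the challenge as the once-washed material. Record its growth format, washing and any sonication or preheating.

2. Inspect it microscopically for debris, clumps, vegetative cells and germinated spores. Pellet a sample at an OD600 of 50 and estimate supernatant protein at 280 nm. Crude material gives roughly 0.3–0.8 mg/mL, and gradient-purified material less than 0.01. These figures describe cleanliness and cannot predict a soak time.

3. Divide at least two independent crops into once-washed and purified portions, keeping spore counts, cold storage and preheating alike.

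4. Heat each portion at 93 °C in the water you will use. Withdraw timed samples, chill them and count survivors. This step matters most, because it measures the resistance of your real challenge.

5. Plot log10 of the surviving fraction against time and find where it reaches −4. Use four times D, with D = −1/slope, only if the line stays straight over that range.

6. Take the time for the slowest-dying relevant preparation. Add the fittings' warm-up time and a margin for differences between crops.

7. Confirm the soak with once-washed spores at the coldest spot in the load, using enough recoverable spores to demonstrate four logs.

Do not count on breaking up clumps to make the portions equivalent, as the cause of the protection is unsettled. If you later change the washing, measure the curves again.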